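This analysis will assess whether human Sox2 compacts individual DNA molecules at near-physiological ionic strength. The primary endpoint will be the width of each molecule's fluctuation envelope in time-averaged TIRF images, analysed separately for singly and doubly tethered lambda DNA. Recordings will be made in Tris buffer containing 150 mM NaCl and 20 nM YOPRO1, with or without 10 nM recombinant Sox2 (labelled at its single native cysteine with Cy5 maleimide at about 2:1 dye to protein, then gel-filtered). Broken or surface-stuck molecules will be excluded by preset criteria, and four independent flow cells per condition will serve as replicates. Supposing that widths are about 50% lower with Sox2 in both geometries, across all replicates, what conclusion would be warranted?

A time-averaged envelope reports how far the DNA wanders sideways. If protein gathers DNA into a condensed region, a singly tethered molecule explores a smaller volume, while a doubly tethered molecule loses slack and fluctuates less. Compaction therefore predicts narrowing in both geometries, but other causes need weighing.

Sox2 could displace YOPRO1, making the DNA dimmer and apparently thinner. However, scaling down an intensity profile does not change its fitted width. A 50% artefact would require a fixed brightness threshold or a signal close to background, so it is unlikely for clearly visible molecules measured from their profiles.

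Sox2 could also pin DNA to the surface. Adhesion sufficient to halve the envelope should produce stationary segments or extra anchor points, which the preset exclusions address. Brief contacts may escape detection, but are an unlikely explanation for so large an effect in both geometries.

Finally, labelling could alter the protein. The single cysteine of human Sox2 lies in the C-terminal region, outside the DNA-binding HMG box. A twofold input of maleimide is a mild labelling condition, and gel filtration removes free dye. There is little reason to expect roughly one Cy5 at that position to create strong compacting activity.

The warranted conclusion is that 10 nM labelled Sox2 compacts individual lambda DNA molecules in 150 mM NaCl under these imaging conditions, with the doubly tethered result consistent with slack being taken up. Halving the width does not mean that half the DNA is condensed, and the measurement alone does not distinguish bending, bridging and co-condensation or establish the same behaviour on chromatin.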